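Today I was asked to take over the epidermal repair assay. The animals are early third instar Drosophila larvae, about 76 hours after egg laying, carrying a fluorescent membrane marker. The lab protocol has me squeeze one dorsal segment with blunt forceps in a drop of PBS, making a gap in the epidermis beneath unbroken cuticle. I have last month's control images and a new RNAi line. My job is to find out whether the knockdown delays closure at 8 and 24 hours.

Does the PBS need changing? It would if I were putting a needle through larvae of this age. Their bodies are under pressure, and a hole made in aqueous buffer regularly lets gut and fat body escape. That is the reason for puncturing under mineral oil and chilling the animals in it afterward.

My pinch leaves the cuticle unbroken, though, so the organs have no opening to pass through. Oil has no established benefit for such a wound, and I will follow the lab protocol as written.

I will stage knockdown and control larvae together, pinch the same segment in PBS with the same forceps, and return them to food. I will image some of each genotype straight away to check that the starting gaps are similar, since larger wounds could look like slower healing. Any larva I accidentally tear gets discarded. At 8 and 24 hours I will measure the remaining gap with the genotypes hidden from me, using unpinched siblings as the reference for a normal epidermal sheet.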